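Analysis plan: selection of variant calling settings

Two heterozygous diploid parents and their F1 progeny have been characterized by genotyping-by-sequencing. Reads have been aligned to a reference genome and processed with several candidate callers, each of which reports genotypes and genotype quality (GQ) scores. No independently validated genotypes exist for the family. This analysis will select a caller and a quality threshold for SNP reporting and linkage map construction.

Each caller will be assessed on its full output. Heterozygote overcalling chiefly generates false SNPs at monomorphic positions, which can survive stringent GQ thresholds and escape comparisons of shared, segregating markers.

We will exclude unrelated and poorly sequenced individuals, repeats and fixed alternative sites, and require 80% completeness after GQ filtering. Because parental calls are fallible, classification will use Ho = heterozygotes/n and MAF = minor allele copies/(2n), where n counts called individuals.

Sites with Ho <0.2 will be deemed monomorphic, with all minor-allele calls scored as errors. Sites with Ho 0.2–0.8 will be deemed mappable. Their errors will comprise minor-allele homozygotes and inconsistent parents at MAF ≤0.37, and homozygous parents at higher MAF. At Ho >0.8, homozygous progeny and heterozygous parents will be scored against that class's calls.

Across GQ thresholds, monomorphic and mappable errors will be plotted separately against mappable calls, and settings will be chosen at matched yield. We will verify that Ho clusters near 0, 0.5 and 1. False heterozygotes in progeny at mappable sites will remain undetectable by this scoring.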